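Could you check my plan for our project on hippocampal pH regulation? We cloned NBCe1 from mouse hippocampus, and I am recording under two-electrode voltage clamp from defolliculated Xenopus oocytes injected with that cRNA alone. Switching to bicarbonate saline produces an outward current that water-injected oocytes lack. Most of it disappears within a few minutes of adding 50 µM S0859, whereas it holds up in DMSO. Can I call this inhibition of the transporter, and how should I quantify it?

Yes, you can. S0859 becomes misleading when a readout depends on GABA-A receptors, because it can suppress their responses at this concentration. Your oocytes received only transporter cRNA and have no appreciable native GABA-A current, so that concern does not apply.

Measure the bicarbonate-induced current at a fixed voltage and time after each solution switch, subtracting any background seen in water-injected cells. Calculate 1 − I_drug/I_baseline for each oocyte and compare it with the DMSO time control. Repeat across batches from different frogs, and report the result as inhibition of NBCe1 current.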